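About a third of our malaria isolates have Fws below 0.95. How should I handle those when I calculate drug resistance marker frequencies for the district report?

Keep them in. Fws below 0.95 indicates mixed infections, which are normal, and dropping a third of your isolates loses precision and can underrepresent high transmission areas.

I'd report two measures per marker:

1. Prevalence is the proportion of successfully genotyped infections carrying the mutation, including mixed calls. Show wild type, mixed and mutant counts separately.
2. Allele frequency is the mutant read fraction within each isolate, averaged across isolates. Counting mixed calls as fully mutant would inflate this.

Reasonable filters are at least 10 reads per site, with 3 reads and 5 percent support for a minor allele. Give denominators and 95 percent confidence intervals, bootstrapping isolates for frequency.

For dhfr and dhps haplotypes, use isolates with at most one mixed position, since phase is otherwise ambiguous, and state how many you excluded.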